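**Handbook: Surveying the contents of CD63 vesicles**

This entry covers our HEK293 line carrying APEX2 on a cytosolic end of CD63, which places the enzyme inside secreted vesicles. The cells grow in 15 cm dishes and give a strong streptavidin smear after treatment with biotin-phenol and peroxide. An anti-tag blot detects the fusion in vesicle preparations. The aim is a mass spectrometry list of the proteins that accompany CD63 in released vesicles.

The usual approach is to add both reagents to the dish and isolate vesicles afterwards. This labels the cells but can leave the vesicles without detectable biotin, even though they contain the enzyme. Dilution in the medium is the suspected cause, and concentrating afterwards does not restore the signal. **Pellet the vesicles first, then label the intact pellet.**

1. Condition medium containing vesicle-depleted serum for about 48 hours. Depletion limits contamination by serum vesicles.
2. Collect the medium before adding any labelling reagent. Label the cells separately as a check on enzyme activity.
3. Spin at 300 × g for 10 minutes and 2,000 × g for 20 minutes to remove cells and debris. Skip a 10,000 × g spin if you want larger vesicles.
4. Concentrate about tenfold by ultrafiltration and pellet by polymer precipitation, so that the vesicles are packed together for the reaction. Prepare a matching pellet that will receive no peroxide.
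5. Cover the unlysed pellet with 500 µM biotin-phenol for 30 minutes, then add H2O2 to 1 mM for one minute. Change solutions gently, because disturbed material is easily lost.
6. Quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Lyse in RIPA buffer containing quenchers to prevent further labelling.
7. Blot about 25 µg per lane with streptavidin-HRP. Require a smear clearly above the control pellet, since labelled cells do not prove labelled vesicles.
8. Check vesicle identity by confirming the fusion, Alix and CD81, with no calnexin. If the fusion is scarce, look for pellet loss and start with more medium.
9. Capture on streptavidin beads, looking for a strong eluate and faint flow-through. Process the unlabelled pellet too, because polymer precipitates contaminants.

Report hits as co-packaging candidates, since the roughly 20 nm labelling radius covers much of a small vesicle. Support for this procedure is qualitative and narrow, with no known minimum vesicle concentration, so always perform step 7.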